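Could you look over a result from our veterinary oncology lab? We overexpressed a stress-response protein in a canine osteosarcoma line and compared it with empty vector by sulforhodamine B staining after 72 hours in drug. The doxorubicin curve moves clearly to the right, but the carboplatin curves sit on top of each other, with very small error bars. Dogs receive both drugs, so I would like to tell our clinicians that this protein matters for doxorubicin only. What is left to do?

Test a longer carboplatin exposure before telling them. Carboplatin forms DNA adducts slowly, and injured cells can stay arrested for days before dying. Your stain counts their protein along with that of survivors, so even resistance of around tenfold could be hidden. Small error bars cannot reveal a bias that every replicate shares, and the doxorubicin shift validates the timing only for doxorubicin.

1. Set up 72-hour and 120-hour exposures side by side, with both lines, in at least three independent experiments. This is the comparison that decides your question.
2. Find a density at which untreated cells keep growing to the end, starting with 2,500 to 5,000 per well in 96-well plates. Fix a spare plate at dosing.
3. Add lower concentrations, because the IC50 usually falls with longer exposure.
4. Normalize each line to its own untreated wells at each time. Calculate IC50(overexpressing)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and back-transform them.
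5. Check whether unequal growth explains any late gap by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U the untreated signal and T0 the signal at dosing.
6. If the ratio changes with time, confirm it with PARP and caspase-3 cleavage at 120 hours, using antibodies that recognize the dog proteins. Colony formation after washout tests lasting survival. An arm washed at 72 hours and read at 120 helps separate longer exposure from later readout.

The evidence for this masking comes from one ovarian cancer line, and delayed death is an untested explanation, so your cells may behave differently. For now, tell the clinicians that no carboplatin difference was detected at 72 hours and that longer exposures were not tested. If the later curves overlap too, report no detectable effect at either duration.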